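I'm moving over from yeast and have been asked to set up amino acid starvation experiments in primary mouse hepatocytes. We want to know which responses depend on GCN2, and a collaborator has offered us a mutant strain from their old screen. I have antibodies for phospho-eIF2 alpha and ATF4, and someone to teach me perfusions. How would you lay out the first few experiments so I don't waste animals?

First get the exact allele, background and evidence that it is null, since screen mutants can retain activity and make GCN2-dependent responses look independent. Atchoum, for example, only weakens a splice site and can still make GCN2, though that protein may not be functional. Absence in another cell type doesn't settle it, so blot hepatocytes for total and phospho-GCN2 beside wild-type and deletion controls. If protein persists, or to save animals, use the exon 12 Eif2ak4 knockout (JAX 008240).

Learn perfusions on surplus wild types, aiming for over 85% viability. One preparation covers a pilot comparing complete and leucine-free medium at 0.5, 2 and 6 hours, with any serum dialyzed. Change medium on controls too, and add a total eIF2 alpha antibody.

Next compare mutants with littermates, starting with three or four mice each, since the mouse is your replicate. Include halofuginone (100 nM), whose early eIF2 alpha phosphorylation should vanish in a null, and thapsigargin (1 µM), which should still work through PERK. Freeze RNA from every preparation.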